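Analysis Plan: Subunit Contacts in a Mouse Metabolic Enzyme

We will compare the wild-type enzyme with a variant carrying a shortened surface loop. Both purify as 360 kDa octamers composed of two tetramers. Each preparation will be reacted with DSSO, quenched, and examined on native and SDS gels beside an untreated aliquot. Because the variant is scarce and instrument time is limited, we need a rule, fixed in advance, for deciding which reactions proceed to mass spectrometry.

Accept or reject each reaction according to its size-exclusion profile, and discard none solely for showing tetramers on a native gel. DSSO can leave a complex assembled in solution yet liable to split during electrophoresis. The prevalence of this behavior is unknown, so each protein will be checked against its own untreated aliquot, which also allows for effects of shape on elution.

Each pair will be run at similar concentrations in physiological buffer on a single column resolving 180, 360 and 720 kDa.

- Reactions that elute like their controls will have the octamer peak digested, even if that peak later separates on a gel.
- Reactions with additional species will contribute only well-resolved octamer fractions and will be rejected only for inadequate recovery.
- Controls that dissociate on the column will prompt another solution measurement at the working concentration.

We will set no minimum yield of covalent octamer, since a narrow or lysine-free interface can remain unbridged in a successful reaction. Acceptance will support assembly state only, leaving conformational change possible.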